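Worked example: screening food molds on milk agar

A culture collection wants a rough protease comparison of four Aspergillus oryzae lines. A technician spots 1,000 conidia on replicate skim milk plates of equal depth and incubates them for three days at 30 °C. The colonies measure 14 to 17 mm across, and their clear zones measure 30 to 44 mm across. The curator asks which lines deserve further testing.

Score the plates now, at the same incubation time for every line. Record the colony diameter C and the outer clearing diameter H, calculate the halo width as (H − C)/2, and give each line's mean and replicate spread alongside the two diameters.

Immediate scoring misleads when a spreading fungus covers the agar as fast as its enzymes clear it, leaving a sliver of halo or none. In that case, a week at 4 °C after growth lets digestion move ahead of the arrested colony. Here, however, even the smallest zone is much wider than the largest colony, so every line has more than 6 mm of exposed clearing on each side. The margins are already easy to measure, and refrigeration would only delay the decision.

Advance the lines with consistently broad halos, and treat gaps comparable to the replicate scatter as unresolved. Since zone size reflects enzyme diffusion as well as secretion, verify the leading lines by measuring supernatant activity at the pH and temperature of their intended use.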